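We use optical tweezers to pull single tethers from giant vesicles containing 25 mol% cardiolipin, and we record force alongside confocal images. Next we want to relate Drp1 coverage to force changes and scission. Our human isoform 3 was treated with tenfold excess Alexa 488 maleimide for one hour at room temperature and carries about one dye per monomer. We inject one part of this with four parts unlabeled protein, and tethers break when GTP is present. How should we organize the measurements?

The four parts of unlabeled Drp1 could account for every break. Your labeling conditions essentially eliminate lipid-stimulated GTP hydrolysis, so the trap may be sensing scaffolds that the confocal barely detects.

Begin away from the tweezers, with the labeled stock alone and wild type in parallel. Measure phosphate release by malachite green at 37 °C, using 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Discard a probe whose rate with lipid divided by its basal rate is near one, and inspect absolute rates too. Also expose tubes to probe alone for ten minutes, wash, and look for retained signal.

Expect to need a replacement. BODIPY-FL iodoacetamide can retain stimulation but may aggregate the protein. GFP weakens Drp1 at both ends, and reports conflict over which is preferable, so run these checks on your own constructs.

One usable combination is 0.5 µM each of C-terminal mEGFP fusion and unlabeled protein. Before relating coverage to force, compare its cutting with unlabeled Drp1 at matched tether radii below 200 nm, reducing the fusion's share if necessary.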